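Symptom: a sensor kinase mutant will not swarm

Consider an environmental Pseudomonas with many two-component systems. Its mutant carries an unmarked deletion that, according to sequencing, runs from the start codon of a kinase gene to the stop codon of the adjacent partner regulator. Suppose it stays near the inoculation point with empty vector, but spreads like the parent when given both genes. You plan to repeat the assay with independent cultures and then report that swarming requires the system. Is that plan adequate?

A hasty reading would treat this as a kinase-only mutant and send you off to build a strain you already have. The concern behind that reading applies when a knockout leaves one member of the pair in the cell. Rescue then cannot separate lost function from the effects of an unpartnered protein. With cassette mutants of one Burkholderia pair, for example, the singles are impaired although the double swarms strongly.

Here the deletion endpoints settle the matter. Both coding regions are gone, so there is no leftover kinase or regulator. Recovery with the two genes, and none with the empty vector, ties the defect to their absence.

Carry out the repeats as planned. Put the parent, the empty-vector mutant and the complemented mutant on the same batch of agar, giving the parent empty vector too so that all can stay under selection. Measure before the fastest swarm meets the edge. If the defect and rescue hold, describe the strain as lacking both genes and report that the system is required for swarming under those conditions.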